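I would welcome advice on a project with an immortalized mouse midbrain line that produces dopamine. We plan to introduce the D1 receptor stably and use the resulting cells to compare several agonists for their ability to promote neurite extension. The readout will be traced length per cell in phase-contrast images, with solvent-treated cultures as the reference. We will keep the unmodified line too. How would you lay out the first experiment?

A cell that makes dopamine and carries D1 can stimulate itself. In NS-1 cells, a PC12 subclone, stable expression of human D1 leads to neurites without added agonist because their own dopamine activates it. Reserpine depletes that dopamine and inhibits the growth, and the agonist SKF81297 restores it. Your mouse cells will have the same two ingredients and might behave similarly, in which case a solvent reference would make your agonists look weaker than they are.

Use the first experiment to choose your assay medium.

1. Plate unmodified and D1 cells at equal density in their usual medium. Give the unmodified cells vehicle.
2. Divide the D1 cells among five treatments: vehicle, the D1 antagonist SCH-23390, reserpine, SKF81297, and reserpine plus SKF81297. Use each drug at 10 µM, with matched solvent and replicate wells.
3. Trace neurites at 48 hours. Look at cell number and condition as well, so that you do not mistake sick cells for unstimulated ones.
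4. Compare the two lines in vehicle. Longer neurites in the D1 line indicate an elevated baseline.
5. See whether SCH-23390 and reserpine each bring that baseline down. A fall with both points to the cells' dopamine acting through D1.
6. Compare reserpine plus SKF81297 with reserpine alone. This tells you whether the treated cells can still respond to an added agonist.

If the D1 cells match the unmodified cells in vehicle and respond to SKF81297, keep your ordinary medium. If the baseline is high but reserpine fails to lower it, or the agonist cannot bring growth back, investigate before comparing compounds. If reserpine lowers a raised baseline and SKF81297 restores outgrowth, put 10 µM reserpine in all vehicle and agonist wells, and measure every compound against reserpine plus vehicle.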